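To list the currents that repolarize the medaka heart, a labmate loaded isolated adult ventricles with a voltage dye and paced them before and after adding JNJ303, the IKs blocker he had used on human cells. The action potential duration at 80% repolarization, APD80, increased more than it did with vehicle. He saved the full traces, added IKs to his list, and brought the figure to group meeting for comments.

The entry is premature. JNJ303 barely blocks zebrafish IKs channels yet prolongs zebrafish APD80, probably off-target, and medaka could behave similarly. He should subtract APD25, the duration at 25% repolarization, from APD80 in each heart, because IKs block should lengthen this late interval. He should then block IKr with E4031, await a steady baseline, and add JNJ303 on top. With less repolarizing current in reserve, an IKs effect should grow. An early delay that fails both checks suggests another target. If both pass, he should confirm block of medaka channels before listing IKs.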